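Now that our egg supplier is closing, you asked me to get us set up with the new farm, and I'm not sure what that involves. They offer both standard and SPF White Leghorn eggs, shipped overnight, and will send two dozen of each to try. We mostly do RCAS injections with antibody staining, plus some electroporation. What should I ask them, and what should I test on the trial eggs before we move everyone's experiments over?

Plan on SPF eggs for RCAS work, and use standard eggs for electroporation if they perform well. Standard flocks can carry avian leukosis virus (ALV), which can give false Gag staining or block infection. Even SPF embryos often make endogenous Gag, in patches that can resemble RCAS clones.

Ask the farm:

- Is each flock tested for ALV, and is it gs antigen-negative and chf-negative? SPF alone doesn't guarantee the last two.
- Are the birds susceptible to the envelope subgroups we use?
- Will our eggs always come from one flock, and will they warn us of changes?
- What are the usual fertility, egg age at shipping, seasonal packaging, price and lead time?

Rest the trial eggs overnight at about 15°C, then run them alongside our current eggs. Record fertility and stage at opening, and split each two dozen roughly as follows:

- Leave twelve uninjected and stain about every fifth section through our tissues for Gag at our usual harvest age. Background may affect only a few embryos, so this group matters most. Repeat when the flock changes, about every 30 to 40 weeks.
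- Inject eight with a proven RCAS stock, and compare survival and spread, checking the insert as well as Gag.
- Electroporate four with GFP and check them the next day.

Look for about 90% fertility and our usual infection levels. Gag background needn't rule out the farm, and clean controls can't clear other embryos. Either way, we should map untagged RCAS with a locally validated antiserum or gp85 in situ probe specific to its envelope subgroup. That separates subgroups A to D from the endogenous E loci.

These numbers only reveal big problems, so confirm with a second delivery before the old supplier closes, and finish ongoing experiments on the old eggs where possible.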